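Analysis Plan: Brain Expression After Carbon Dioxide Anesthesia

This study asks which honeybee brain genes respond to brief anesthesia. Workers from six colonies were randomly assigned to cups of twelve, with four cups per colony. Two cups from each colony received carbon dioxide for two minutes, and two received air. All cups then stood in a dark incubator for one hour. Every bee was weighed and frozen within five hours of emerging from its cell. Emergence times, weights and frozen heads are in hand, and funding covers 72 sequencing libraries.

Sampling rationale. When workers spend about a week in cages, some become forager-like while others remain nurse-like. An uneven mixture can then dominate a comparison of brains, and bees should be classified by cuticular hydrocarbons, supported by gland size and weights, before selection. Our bees were at most five hours old. That divergence takes days, so it cannot have occurred. We will use ordinary random sampling, without hydrocarbon profiling or a term for behavioral state.

1. We will exclude bees with visible deformities, damaged heads or incomplete records, and report exclusions by treatment.
2. We will select three eligible bees from each of the 24 cups using a random number generator. The same draw will rank replacements for failed dissections.
3. We will dissect brains under coded labels, removing glands and retinal tissue consistently. Treatments and colonies will be balanced across processing batches.
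4. We will check RNA integrity, sequence the libraries, align reads to the honeybee genome and count reads per gene. Quality thresholds will be fixed before labels are decoded.
5. We will remove genes with very low counts and normalize for library size and composition. A principal component plot will help identify technical failures and batch effects.
6. For each gene, we will fit expression ~ treatment + batch, with cup nested in colony as random effects. Gas was delivered to whole cups, so cupmates are not independent replicates of treatment.
7. We will apply the Benjamini–Hochberg procedure at a 5% false discovery rate and report log fold changes with confidence intervals.
8. We will check sensitivity by adding hours since emergence as a covariate and by leaving out each colony in turn.

The treatment coefficient will be interpreted as the short-term response to anesthesia in newly emerged workers. We will not extend that conclusion to older bees.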